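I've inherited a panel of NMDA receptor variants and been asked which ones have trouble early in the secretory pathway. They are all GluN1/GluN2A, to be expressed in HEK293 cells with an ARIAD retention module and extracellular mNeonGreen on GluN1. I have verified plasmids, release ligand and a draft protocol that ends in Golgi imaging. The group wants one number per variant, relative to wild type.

My number has to change when a normal receptor leaves the ER, and GM130 colocalization probably won't. This subunit pair makes it to the membrane inside an hour with no obvious pause in the Golgi. I could image the whole panel and get flat lines for good and bad variants alike.

I'll rewrite the endpoint as surface arrival. The day after transfection, each variant gets 60 minutes with or without 1 µM ligand. Then I'll fix briefly, stain the unpermeabilized cells for mNeonGreen in a separate color, and refix. My number will be surface intensity minus background, over the cell's own green fluorescence, scaled to released wild type. I want at least 50 cells per condition over separate transfections. Any hit that might reflect endocytosis will need an antibody-uptake test.

The support for this is thin and other groups' findings vary, so I'll first try wild type both ways. GluN1/GluN3A should concentrate in the Golgi at 30 minutes, which will tell me that I can detect a rise when there is one.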